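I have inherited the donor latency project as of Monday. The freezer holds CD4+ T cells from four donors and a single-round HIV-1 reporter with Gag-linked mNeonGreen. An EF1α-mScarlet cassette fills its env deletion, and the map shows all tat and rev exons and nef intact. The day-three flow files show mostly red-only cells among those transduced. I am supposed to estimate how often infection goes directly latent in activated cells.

Intact exons do not tell me that Tat and Rev are being made. This cassette occupies their intron and could reduce their RNA enough to produce those red-only cells by itself.

I will build a version with the cassette near the env/nef junction, past both second coding exons, and accept losing Nef. Env keeps a separate internal deletion. The splice sites, Rev response element, polypurine tract, and 3′ LTR must survive.

Not every lab sees this effect, so I need my own check. I will transfect both versions and the unmodified parent, quantify spliced tat/rev relative to gag, and then assay each transcript separately. Scarce RNA plus poor induction by PMA and ionomycin would implicate the vector.

Each donor then gets a dose series, because heavier infection lowers the latent share. I will plot double-positives over all red cells against percent red, comparing Deming fits only where infection levels overlap. Day three also counts slow starters as latent, so I will sample beyond day five. My report must note that losing Nef could matter in primary cells.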